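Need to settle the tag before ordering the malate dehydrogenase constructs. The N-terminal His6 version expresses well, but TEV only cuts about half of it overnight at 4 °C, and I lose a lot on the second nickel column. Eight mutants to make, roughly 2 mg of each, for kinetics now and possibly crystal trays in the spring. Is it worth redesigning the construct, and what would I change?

Yes, a small redesign is worth it before you copy the problem into eight mutants. The likeliest cause is a TEV site too close to the folded protein. Because malate dehydrogenase is oligomeric, one uncut subunit also holds its cleaved partners on the nickel, which would explain your losses.

1. Keep the N-terminal His6, since it expresses well, and add three to five small, flexible residues between the TEV site and the enzyme. These remain after cleavage but seldom prevent crystallization.
2. Test wild type first. Use 1:20 TEV to protein by mass, dialyzing overnight into 50 mM Tris pH 8, 150 mM NaCl and 0.5 mM TCEP. Run the old construct alongside, and try both with two hours at room temperature first. If the old one then cuts fully, keep it.
3. Include 20 to 30 mM imidazole in the second nickel step to limit nonspecific binding, and check the retained material on a gel.

If cleavage stays poor, or you want a native N terminus, use His6-SUMO with Ulp1, which usually cuts very efficiently. That would also be my choice if you must order everything at once.

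For kinetics, you can leave the tag on if tagged and cleaved wild type behave alike, then cleave only the mutants going into trays.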